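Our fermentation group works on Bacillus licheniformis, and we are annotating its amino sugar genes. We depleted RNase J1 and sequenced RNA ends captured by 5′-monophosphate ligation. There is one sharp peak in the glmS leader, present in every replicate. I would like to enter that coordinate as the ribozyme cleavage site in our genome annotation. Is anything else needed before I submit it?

Map that end with a method that can detect 5′-hydroxyls before you submit. The ribozyme leaves a hydroxyl, which cannot be ligated, so your peak is unlikely to be its unaltered product.

In B. subtilis lacking RNase J1, an unidentified activity shortens this product by two nucleotides and leaves a monophosphate. The first base after the cut, +1, is then nearly empty, and the peak sits at +3. Your coordinate could be off in the same way, but that offset cannot be assumed in another species.

Split one RNA preparation. Treat half with T4 polynucleotide kinase and ATP, mock-treat the rest, and make ligation libraries from both. Look for an end that appears with kinase just upstream of your present peak, and compare it with the site predicted from the conserved ribozyme fold. A cDNA circularization library can provide independent confirmation.

If the new end lies two nucleotides upstream, annotate cleavage immediately before it and record your existing peak as a probable trimming product. If the spacing differs, use what you measure.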